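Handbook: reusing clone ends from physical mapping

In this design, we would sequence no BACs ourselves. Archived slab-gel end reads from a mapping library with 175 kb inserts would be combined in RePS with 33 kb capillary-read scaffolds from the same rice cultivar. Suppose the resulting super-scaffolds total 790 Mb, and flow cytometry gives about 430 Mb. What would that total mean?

Each pair marks one clone's ends, here about five scaffolds apart, whichever instrument read them. In rice with RePS, such links can nearly double the span.

1. Read 790 Mb as inflation, since it far exceeds the independent size.
2. Return to the original scaffolds for intermediate links, because dense ends do not prevent this.
3. Join them along a close, collinear relative's draft, even a fragmented one. Copy order, orientation and rough gaps, but no bases, which belong to the relative.
4. Add the archived pairs last, since they help once scaffolds are longer, and remeasure.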